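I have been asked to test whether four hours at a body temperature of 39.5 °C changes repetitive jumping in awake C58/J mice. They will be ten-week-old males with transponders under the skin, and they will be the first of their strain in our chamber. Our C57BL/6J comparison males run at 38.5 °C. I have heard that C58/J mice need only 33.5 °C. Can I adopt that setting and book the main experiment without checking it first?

I can start there, but I still need a short check. C58/J males of this age do reach 39.5 °C at 33.5 °C, and at 38.5 °C they can pass 40 °C despite being cooler at rest. However, they are new to our chamber, and body temperature is what validates a setting. I will agree a removal temperature with our veterinarian and watch two or three beside C57BL/6J males at 33.5 °C, raising it only if they plateau below target. Once each holds 39.5 ± 0.5 °C over a full session, I will book the experiment.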